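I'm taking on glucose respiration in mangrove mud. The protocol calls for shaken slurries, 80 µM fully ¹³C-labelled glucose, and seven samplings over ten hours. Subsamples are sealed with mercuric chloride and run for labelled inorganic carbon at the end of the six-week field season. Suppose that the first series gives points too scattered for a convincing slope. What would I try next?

I could shake harder or add bottles, but the longest stage of this experiment comes after sampling, with the reactants still in contact. A reaction that is incompletely stopped keeps making product, and that product gets credited to the moment of collection. I remember that a fragile drug metabolite can vanish during a long plasma workup, probably by turning into another one that keeps the radiolabel. Good recovery of label says nothing about when it changed form.

Nor does my ¹³CO₂ say when it was made. Seagrass sediment can go on respiring in roughly 4 mM mercuric chloride. For mangrove mud that is only a suspicion, but uneven survival would push some points upward, and I might mistake that for natural patchiness.

So I'll repeat the series with an independent record of consumption. Every withdrawal, including time zero, will be split into 3 ml for the poisoned vial and 2 ml frozen at once, unpoisoned, at −20 °C. I'll measure labelled glucose in the frozen portions. Each micromole lost can supply at most six micromoles of ¹³C. Any vial exceeding that allowance by more than the combined measurement error gets reported and dropped before I refit.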